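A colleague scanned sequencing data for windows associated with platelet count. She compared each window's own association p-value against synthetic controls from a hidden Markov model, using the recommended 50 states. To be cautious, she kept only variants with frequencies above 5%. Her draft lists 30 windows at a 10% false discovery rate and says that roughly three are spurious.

That estimate is unsupported. Hidden Markov knockoffs scored by marginal p-values can overshoot the target for common variants too, and 50 states do not guarantee protection. She should switch to sequential regression knockoffs, predicting each dosage from neighbors outside its tight linkage cluster and their existing knockoffs, then adding shuffled residuals. Generator and score need checking as a pair. She should run hundreds of simulated traits with known causal variants through the pipeline and average the false fraction of selections, using zero when nothing is selected. Until then, her 10% is nominal.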